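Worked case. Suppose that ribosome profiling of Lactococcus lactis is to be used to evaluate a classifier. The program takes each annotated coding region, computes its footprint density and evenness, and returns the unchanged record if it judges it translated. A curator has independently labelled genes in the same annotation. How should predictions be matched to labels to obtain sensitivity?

Any shortcut for matching intervals raises the question of whether a portion could be mistaken for the entirety. For that to happen, the program must be free to choose boundaries. Ribo-TISH has that freedom, and in bacteria it mostly reports short nested fragments, which share their gene's stop when in frame. Such output calls for about 70% reciprocal overlap, checked against loose and strict thresholds.

This classifier only accepts or rejects existing records. Every prediction is therefore a complete gene with the same coordinates as its label, and no fragment can arise. Match by strand and stop coordinate, and divide the number of translated genes matched by the number labelled as translated.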